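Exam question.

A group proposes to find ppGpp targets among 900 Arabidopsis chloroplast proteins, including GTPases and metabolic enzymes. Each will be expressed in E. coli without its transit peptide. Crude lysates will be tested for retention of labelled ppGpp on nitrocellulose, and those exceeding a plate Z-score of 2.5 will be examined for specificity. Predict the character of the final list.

Model answer. Candidates must look like typical positives before receiving a proper test. Atypical ones are then lost as a group, and the remainder seem to confirm expectations. Sorting mutated B cells by the marker GL7 does this: it misses cells that have probably shed the marker with maturity, skewing recovery towards early stages.

Here, standing out in lysate is the marker. In bacterial pppGpp screens, selective binders can miss that standard, probably because GTP-binding proteins contribute background and spread. Such proteins are present here too, so I suspect a list that overstates the share of targets also binding GTP. With a different ligand and library, this needs checking.

Pilot 100 µM unlabelled GTP on empty vector, a GTPase and a known selective ppGpp binder. It should lower the first two signals and leave the third distinct; otherwise, titrate it. Then screen all 900 lysates with and without GTP, scoring separately and advancing wells above 2.5 in either. Hits unique to the GTP pass, if confirmed with purified protein, would be targets that saving competition for follow-up would have missed.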